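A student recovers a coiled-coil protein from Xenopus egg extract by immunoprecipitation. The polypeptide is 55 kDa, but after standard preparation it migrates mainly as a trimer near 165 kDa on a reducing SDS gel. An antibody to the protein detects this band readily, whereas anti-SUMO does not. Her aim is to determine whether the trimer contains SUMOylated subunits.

**Question 1. What can she conclude so far?**

She knows that the protein reached the membrane, but its SUMO status remains open. A trimer stable enough to resist SDS may retain structure that keeps antibodies away from SUMO. Such masking affects epitopes selectively, so one antibody's success does not validate another's failure. The effect has little documentation, and she must test whether it applies here.

**Question 2. How should she change the experiment?**

She should drive the trimer into monomers before probing, using prolonged incubation in reducing 2× SDS loading buffer. This contains 125 mM Tris-HCl (pH 6.8), 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue.

She first repeats the immunoprecipitation with NEM to inhibit SUMO removal and makes equal portions of washed beads. One receives her standard preparation. The others are heated in the buffer, provisionally for 5, 15, 30 and 60 minutes at 95°C. Fragmentation or aggregation calls for a longer, cooler series.

After blotting for the protein, she adopts the mildest condition giving almost complete conversion. The 55 kDa band must strengthen as the 165 kDa band weakens, or she may just be losing material. She then runs standard and converted samples in neighboring lanes and probes with both antibodies. This approach would not suit a modification sensitive to heat or reduction.

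**Question 3. What would make the outcome convincing?**

One SUMO adds about 15–20 kDa to the apparent mass, so she looks near 70–75 kDa for a band that both antibodies recognize and that emerges as the trimer separates. If that species is already plentiful in the standard lane, she needs to isolate the trimer and dissociate it separately. Removal by a SUMO protease would confirm its identity. She could instead mutate the acceptor site, though this might also prevent trimer formation. A blank is informative only when the trimer has demonstrably become monomer and a known SUMOylated control is visible.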